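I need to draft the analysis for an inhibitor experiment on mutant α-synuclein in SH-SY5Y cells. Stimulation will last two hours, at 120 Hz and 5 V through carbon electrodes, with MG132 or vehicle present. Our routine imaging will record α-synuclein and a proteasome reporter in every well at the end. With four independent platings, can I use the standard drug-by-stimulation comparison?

This combines a blocker with a treatment that could conceivably upset it, in which case continued protein loss would tell me little. Bafilomycin has that difficulty: stimulation can largely erase the signs of its block, for unknown reasons, so checking resting dishes alone is misleading.

But the trouble requires a block that falters unobserved. My inhibitor is MG132, which keeps a proteasome reporter elevated during this kind of stimulation, and the routine images already show that reporter in the relevant wells.

I'll use the standard analysis without extra arms, treating each plating as one replicate and estimating the stimulation-induced loss with and without drug. With the reporter elevated, an undiminished loss would be fair evidence against proteasomal clearance.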